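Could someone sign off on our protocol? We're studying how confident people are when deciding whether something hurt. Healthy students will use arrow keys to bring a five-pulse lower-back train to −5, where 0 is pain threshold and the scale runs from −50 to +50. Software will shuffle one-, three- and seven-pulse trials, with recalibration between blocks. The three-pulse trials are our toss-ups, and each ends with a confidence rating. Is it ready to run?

Best answer: One step takes a judgement made with a hand on the controls and carries it into a task where the person has none. Such judgements may travel badly. Self-produced, expected sensations are probably less painful than imposed ones, and strong stimuli nearby may add sensitization. Nobody can yet say how much each contributes here.

Your arrow keys supply the control and your shuffle takes it away, so expect the supposed toss-ups to fall on the painful side. You could then read consistent, confident answers as overconfidence about an ambiguous event, when the event wasn't very ambiguous.

It needs a pilot first. Going to −5 and from five pulses to three looks like a generous margin, but self-set currents can exceed it, with most middle trials reported as painful. An average only about five points above threshold is enough to skew the answers badly. Your recalibrations won't take out this bias.

Run the actual shuffled task and calculate the share of three-pulse trials rated above zero. You want roughly half. If it's much higher, lower the target to −10 or use two pulses, then repeat the pilot, since those fixes haven't been validated. Lengthen the seven-pulse train if it stops hurting. In the main study, tabulate current, mean rating and proportion painful by block, and treat currents and ratings that rise together as possible overcorrection.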